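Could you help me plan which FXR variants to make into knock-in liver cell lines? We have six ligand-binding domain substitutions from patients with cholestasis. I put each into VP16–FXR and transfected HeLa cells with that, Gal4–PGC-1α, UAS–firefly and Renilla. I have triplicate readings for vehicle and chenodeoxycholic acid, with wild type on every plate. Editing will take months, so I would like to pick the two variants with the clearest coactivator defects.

First check that wild type responds, because your mix lacks RXR. In HeLa cells, normal FXR can show no PGC-1α recruitment without this partner, even with obeticholic acid and even though Gal4 handles DNA binding. Harmless and damaging variants would then look alike.

1. Pilot wild type with and without an RXRα plasmid carrying neither Gal4 nor VP16. Titrate around 5 ng per well of a 96-well plate, making up the difference with empty vector.
2. Compare vehicle, chenodeoxycholic acid and obeticholic acid. Divide each treated firefly/Renilla ratio by the vehicle ratio for that same mix.
3. Fix RXR at the smallest amount that gives dependable induction, and rerun all six variants.
4. Include Gal4–SRC1, piloted the same way, since a substitution can disrupt SRC1 recruitment and leave PGC-1α intact.
5. For any variant that loses signal, pair its VP16 fusion with Gal4–RXR to see whether dimerization is impaired.

Edit the variants that lose recruitment but still dimerize. The RXR requirement is documented for only two coactivator constructs, so your pilot should settle whether yours share it.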